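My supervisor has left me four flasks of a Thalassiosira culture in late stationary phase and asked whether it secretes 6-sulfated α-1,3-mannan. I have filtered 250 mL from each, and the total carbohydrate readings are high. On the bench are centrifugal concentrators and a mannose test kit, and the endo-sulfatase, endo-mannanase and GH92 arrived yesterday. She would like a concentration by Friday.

The concentrators are tempting, but they would keep the other secreted polymers too, and even new enzymes can do nothing in that mixture. High carbohydrate would not make a zero believable. I would have to call it inconclusive.

So I need anion exchange before anything else. I will try washing with 1.35 M NaCl and eluting with 2.5 M, checking salt fractions by acid hydrolysis to see where this strain's mannose emerges. After desalting, I will digest with 0.05 mg/mL of each enzyme in 10 mM MOPS, pH 7.5, containing 0.5 M NaCl and sea salts.

The kit is my second obstacle, since the digest will contain mainly mannose-6-sulfate. Unless I can borrow an exo-acting mannose-6-sulfate sulfatase, I will use PAHBAH.

I also need pure mannan for calibration and column recovery. After subtracting the undigested control, I will divide eluate mass by (fractional recovery × 0.25 L).

The inhibition is not well characterized, so any negative gets a mannan spike alongside a buffer spike. Only matching gains will let me write "not detected," and even that leaves other mannan structures possible.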